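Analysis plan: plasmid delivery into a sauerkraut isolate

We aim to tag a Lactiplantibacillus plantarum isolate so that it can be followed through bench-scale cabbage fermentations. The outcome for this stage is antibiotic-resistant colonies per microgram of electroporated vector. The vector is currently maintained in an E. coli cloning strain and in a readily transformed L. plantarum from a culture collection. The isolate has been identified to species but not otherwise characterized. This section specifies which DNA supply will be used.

Our default will be vector purified from dam⁻ dcm⁻ E. coli. Sharing a species does not guarantee sharing restriction systems, and the collection strain's methylation could lower yields below those of unmarked DNA instead of partly shielding the vector.

That caution rests on limited evidence from bifidobacteria, so we will check it here. One batch of isolate cells will receive equal masses from each source in triplicate, with no-DNA controls. Efficiency will be colonies ÷ (micrograms × fraction plated). The collection strain will become our supplier only if it outperforms the unmethylated preparation.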